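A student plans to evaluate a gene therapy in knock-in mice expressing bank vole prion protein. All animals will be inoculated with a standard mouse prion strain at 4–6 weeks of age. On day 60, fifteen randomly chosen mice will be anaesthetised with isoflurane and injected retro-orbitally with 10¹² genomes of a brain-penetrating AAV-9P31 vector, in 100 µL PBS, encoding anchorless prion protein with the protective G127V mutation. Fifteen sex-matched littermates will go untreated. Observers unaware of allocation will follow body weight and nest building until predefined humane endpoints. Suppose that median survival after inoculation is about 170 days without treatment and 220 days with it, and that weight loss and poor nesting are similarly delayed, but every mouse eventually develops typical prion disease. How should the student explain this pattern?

Let's follow a neuron. By day 60, prions have been converting its normal protein for two months. The mouse gets a few minutes of isoflurane, too brief to plausibly buy 50 days. Vector reaches the brain, and over the next few weeks transduced cells build up secretion of G127V protein. This resists misfolding and can interfere with conversion of the normal protein, even on neighbouring cells. But our neuron keeps making convertible protein, retains its existing seeds and receives an uneven supply of inhibitor, so damage still accumulates.

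Could we instead be seeing an immune response to the vector or its product, since controls get neither? It would have to stretch the remaining survival from 110 to 160 days. Innate responses to AAV largely fade within days, and the product closely resembles a protein these mice already tolerate, so an effect that large is unlikely. A control vector would check this formally.

We should therefore read this as real but partial protection, most likely through dominant-negative slowing of prion propagation. Weight and nesting decline later too, so the mice gain healthy time. With infection already established and inhibition incomplete, they reach the same disease about 50 days later.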